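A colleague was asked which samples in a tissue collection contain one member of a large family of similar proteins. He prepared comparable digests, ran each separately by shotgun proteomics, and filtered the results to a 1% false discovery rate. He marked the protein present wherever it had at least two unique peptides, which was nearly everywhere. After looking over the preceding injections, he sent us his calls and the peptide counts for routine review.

These calls need another pass, because samples lacking a gene can still yield several of its unique peptides. Carryover and misassignment from relatives are possible, though unproven, causes. The false discovery filter does not exclude this background, and preceding injections cannot reveal misassignment. Requiring zero peptides for absence could leave no negatives at all. He should judge coverage and abundance together, ideally with a known negative to show his own background.

1. Retain peptides matching exactly one family member, and map the target's onto its mature sequence or defining domain.
2. Define the scorable region as all residues those peptides cover in at least one sample. For each sample, calculate 100 × residues covered by exclusive peptides / scorable residues. The exported coverage usually includes shared peptides and will not serve.
3. Select non-overlapping exclusive peptides spanning the region, and compare each one's counts across samples. Real protein gives substantial signal along its length, while background is scattered and far weaker.
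4. Plot each sample's coverage against its mean count, and draw cutoffs between the two groups. Background can cover nearly half the region, but thresholds must come from these data. Without clear positives, enough peptides or a gap, report abundance only.
5. Call strong, nearly complete samples present. Call faint, partial samples absent, even with several unique peptides. Leave the rest unresolved, noting that strong but partial signal could reflect a divergent allele, truncation or fusion.
6. Repeat this for an abundant relative expected everywhere. If it drops with the target, suspect loading or run quality.
7. Verify representative calls by genomic sequencing, full-length transcripts or a specific antibody. The approach has had little validation, and proteomics cannot distinguish gene loss from very low expression.

If he later multiplexes positives and negatives with tandem mass tags, absent proteins may show nearly complete coverage. He should then compare intensities with known negatives in the same batch and confirm independently.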